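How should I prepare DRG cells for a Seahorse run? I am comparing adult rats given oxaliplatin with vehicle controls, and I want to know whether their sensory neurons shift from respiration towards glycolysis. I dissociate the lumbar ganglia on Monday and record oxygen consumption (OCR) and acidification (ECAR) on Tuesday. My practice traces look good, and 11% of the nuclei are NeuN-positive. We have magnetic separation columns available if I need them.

Keep the mixed culture for now, and measure the non-neuronal contribution by washing the neurons out of sister wells. Counts suggest that glia should supply much of the ECAR, but they can contribute minimally to both readouts, probably because adult DRG neurons are so large. Columns add handling and risk losing the biggest neurons.

Plate on uncoated assay plastic. Shortly afterwards, rinse some wells repeatedly with medium, piloting the timing so that neurons leave while other cells stay attached. On Tuesday, run washed and mixed wells with identical injections. Fix them, stain with NeuN and DAPI, and confirm that plenty of non-neuronal cells remained, since empty wells are quiet too.

Using background-corrected rates, calculate the non-neuronal share as (washed rate / mixed rate) × (non-neuronal count in mixed wells / non-neuronal count in washed wells). Do this for OCR and ECAR, at baseline and under stimulation.

Skip purification if the share is too small to explain your effect. The evidence is limited, and oxaliplatin could activate glia, so check treated rats too.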